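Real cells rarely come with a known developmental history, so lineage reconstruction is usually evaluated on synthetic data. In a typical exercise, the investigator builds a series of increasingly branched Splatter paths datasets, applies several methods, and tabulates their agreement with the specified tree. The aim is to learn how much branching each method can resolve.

Verify that the branches stay apart before scoring anything. In normalized expression and each embedding, find every cell's nearest neighbours and record what proportion belong to non-adjacent branches. Splatter does not enforce divergence, so these shortcuts multiply with branching and handicap certain methods disproportionately. A falling score may therefore reflect deteriorating test data.

Draw your main conclusions from branching levels with few shortcuts, and confirm them using an independently designed simulator, screened identically. Evidence for any particular limit is thin, so locate yours by viewing cells coloured by their true branch.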